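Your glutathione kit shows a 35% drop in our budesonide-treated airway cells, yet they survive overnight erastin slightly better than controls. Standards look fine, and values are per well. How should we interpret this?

The first possibility is that the budesonide wells simply contain fewer cells. Glucocorticoids slow proliferation in some airway lines, including A549, so a 35% drop per well could mean no change per cell. Good standards validate the assay chemistry but can't account for that.

Repeat with matched wells for cell counts or protein, harvested at the same time. Measure protein before acid deproteinization, or in sister wells. Also express erastin survival relative to each group's own erastin-free control, and confirm it with a dead-cell stain such as SYTOX Green, since steroids can shift metabolic readouts. Aim for similar confluence at challenge, because density strongly affects erastin sensitivity. A slight advantage needs about three independent experiments before it deserves an explanation.

If the drop survives normalization, both findings can still be true. Resting glutathione is an imperfect predictor of ferroptosis, which also depends on how quickly the pool empties, available iron, membrane lipids and defenses such as GPX4 and FSP1. Measure glutathione at roughly 0, 4 and 8 hours after erastin, before cells detach. Slower depletion with budesonide would suggest lower consumption or export. Equal depletion with less C11-BODIPY oxidation would point to protection downstream.

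Glucocorticoids can also increase erastin death early yet reduce it later, probably because they lower glutathione but also raise ferritin, which stores iron. This may not hold in airway cells, so follow death from onset until most controls die. If the curves cross or protection persists, measure ferritin heavy chain and labile iron (FerroOrange) early and late.

Check, too, whether your protocol measures reduced or total glutathione, because oxidation during handling lowers only the reduced value. Keep samples cold and deproteinize promptly. Spiking a known amount into both extracts will reveal any difference in recovery.

For the next run, I'd compare vehicle and budesonide across an erastin dilution series, with and without 1 µM ferrostatin-1 to confirm that the death is ferroptotic, and take glutathione and counts from a sister plate. If protection holds, try RSL3, which inhibits GPX4 without first depleting glutathione. Protection against both would favor a downstream mechanism, though protection against erastin alone wouldn't exclude iron. For now, you can report less glutathione per well, but not yet cellular depletion.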